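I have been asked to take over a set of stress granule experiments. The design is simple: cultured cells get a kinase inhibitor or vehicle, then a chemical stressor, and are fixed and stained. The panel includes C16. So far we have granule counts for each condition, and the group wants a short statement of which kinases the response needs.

I cannot predict these drugs' effects from the kinase the stressor uses. An hour's pretreatment with 5 μM C16 can erase most granules with eIF2α phosphorylation intact. It also shifts HuR and TIA-1 out of the nucleus, as actinomycin D does.

For each inhibitor, alone and with stress, I'll measure mean nuclear over mean cytoplasmic HuR per cell and check phospho-eIF2α. If that ratio falls below vehicle as granules disappear, I'll require genetic depletion before naming a kinase. HuR is my warning sign, though it isn't a proven cause.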